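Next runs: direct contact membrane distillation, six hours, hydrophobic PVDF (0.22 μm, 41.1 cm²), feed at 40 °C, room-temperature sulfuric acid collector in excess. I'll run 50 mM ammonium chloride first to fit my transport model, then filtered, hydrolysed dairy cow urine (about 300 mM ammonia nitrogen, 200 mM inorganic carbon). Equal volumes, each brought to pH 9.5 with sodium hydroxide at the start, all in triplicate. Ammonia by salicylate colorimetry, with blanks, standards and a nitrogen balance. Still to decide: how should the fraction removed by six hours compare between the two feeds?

Only free NH₃ crosses, and excess acid keeps its back-pressure near zero. Flux is therefore proportional to free ammonia, so sixfold more nitrogen raises the flux without itself changing the fraction removed. At pH 9.5 and 40 °C, roughly 80% starts as NH₃.

Could the urine matrix spoil the comparison? Its salts and some carbamate formation lower the free fraction modestly. Against that, stripping NH₃ lowers the pH, and carbonate cushions this fall. By rough estimate, at half removal the pH is about 9.1 in ammonium chloride and 9.3 in urine, leaving similar free fractions. These effects are modest and opposed. The feeds separate mainly near exhaustion, when ammonium chloride levels off around 80% removal and urine can continue. Organics are unlikely to foul or wet the membrane much in six hours with filtered feed at 40 °C.

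Expect similar fractions removed, with roughly six times as much nitrogen collected from urine. Urine should edge ahead only if the runs approach that plateau.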